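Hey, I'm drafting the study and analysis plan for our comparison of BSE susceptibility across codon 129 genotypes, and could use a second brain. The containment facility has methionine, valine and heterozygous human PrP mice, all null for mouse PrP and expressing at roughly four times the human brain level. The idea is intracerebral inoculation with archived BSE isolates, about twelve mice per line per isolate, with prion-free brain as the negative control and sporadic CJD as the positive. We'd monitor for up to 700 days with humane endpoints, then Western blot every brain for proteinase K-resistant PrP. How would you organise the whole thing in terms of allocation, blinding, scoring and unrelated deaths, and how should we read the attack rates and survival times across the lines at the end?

The comparison depends on genotype being the main difference between lines. Too little PrP could make the valine mice look resistant, but all three lines express about four times the human level with no mouse PrP, so that isn't a credible explanation here. The sporadic CJD controls also provide a check that each line can report infection.

I'd randomise within each line to inoculum, balance sex and age, and spread groups across inoculation days and rack positions, housing different inocula separately. Code the animals and samples so that clinical scorers and blot readers are blind to both genotype and inoculum.

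Fix the clinical criteria, humane endpoints and blot positivity rules beforehand. Classify each mouse as clinically affected and confirmed, subclinically positive, or negative. Blot unrelated deaths too, censor them in the time-to-disease analysis, and predefine when an early negative death is excluded from the attack-rate denominator.

Report positives over evaluable mice with exact intervals, and compare lines stratified by isolate. Use Kaplan-Meier curves for time to disease, censoring healthy survivors at 700 days, and cumulative incidence if unrelated deaths are common. Twelve per group resolves only large differences, and zero of twelve is still compatible with a true rate of roughly 25%.

With the controls behaving, read higher attack rates, supported by earlier disease, as greater susceptibility of that codon 129 genotype in this model, counting subclinical positives as infected.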